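Checking seedling expression before selecting on endosperm

In bombarded wheat carrying a constitutively driven fluorescent reporter, grains with fluorescent endosperm can give dark seedlings, so selecting on endosperm can overestimate how many plants will express. Most grains fluoresce in both tissues, but an occasional event gives fluorescent endosperm and no fluorescent seedlings at all. The reverse mismatch, a fluorescent embryo with dark endosperm, is less common.

Even an event that segregates 3:1 in endosperm can segregate differently in embryos. Expression in one tissue cannot prove expression in another, however Mendelian its ratio. Read 3:1 as consistent with one expressing locus in the tissue scored. Such events often carry several insertions, so measure insert complexity separately by Southern blot.

The cause of the mismatch is unknown. Rearranged inserts and different gene dosage in triploid endosperm may leave the transgene active in one tissue and silent in the other. Alternatively, weak fluorescence may be visible in bulky endosperm but missed in small embryos or greening seedlings.

The pattern is known in first-generation progeny of the emmer cultivar Runo, with mostly multicopy inserts of GFP under the rice Act1 promoter, scored visually in immature seeds and young seedlings. Its size and direction shouldn't be assumed elsewhere, particularly with other promoters or single-copy inserts, so do not apply a fixed correction to endosperm counts. With similar material, keep several independent events and check seedlings from each by default. This costs a few dozen grains and about a week, whereas advancing a non-expressing line can cost a generation.

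For each event, germinate about 30 grains with fluorescent endosperm, some with dark endosperm, and wild-type controls, then score the seedlings. Isolating embryos 20–25 days after anthesis and germinating them in sterile culture is one workable method. If all 30 fluoresce, the failure rate is below about 10% at 95% confidence.

Where the reason for dark seedlings matters, use PCR and RT-PCR to separate absent, silent and weakly expressed transgenes.

Scoring endosperm alone is right when endosperm expression is the goal. Positive endosperm also identifies carriers, because both tissues normally inherit the same inserts, and it serves as a first sort when every retained seedling will be assayed anyway.

When you need expression in the plant, decide event by event. If all the tested fluorescent grains give fluorescent seedlings, sort on endosperm with spot checks. If a few seedlings are dark, select directly on seedlings. If most are dark, choose another event.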